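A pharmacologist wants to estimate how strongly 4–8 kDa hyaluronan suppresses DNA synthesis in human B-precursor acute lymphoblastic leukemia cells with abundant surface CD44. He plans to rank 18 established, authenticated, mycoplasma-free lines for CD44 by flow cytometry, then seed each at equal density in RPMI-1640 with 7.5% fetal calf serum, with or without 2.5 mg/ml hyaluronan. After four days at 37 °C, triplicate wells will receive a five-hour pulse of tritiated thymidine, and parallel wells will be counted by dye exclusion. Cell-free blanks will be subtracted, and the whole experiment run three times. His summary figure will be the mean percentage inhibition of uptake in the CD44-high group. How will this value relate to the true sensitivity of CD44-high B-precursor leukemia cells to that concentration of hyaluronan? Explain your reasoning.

Tritiated thymidine is incorporated by cells in S phase, so blank-corrected counts reflect how many cells are present and how actively they are copying DNA. Expressing treated counts relative to the same line's untreated counts largely cancels differences between lines in thymidine transport and phosphorylation. After four days, inhibition includes both reduced cell number and reduced synthesis per cell, which the parallel viable counts help separate.

Choosing the top group from a ranking can exaggerate an effect if the ranking uses the same noisy measurement that is then reported. Here, however, lines are ranked by CD44 staining, measured separately and before treatment. Chance highs in inhibition cannot influence which lines enter the group, and replication reduces the remaining assay noise.

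The mean should therefore be a fair estimate of how strongly 2.5 mg/ml hyaluronan suppresses DNA synthesis in CD44-high B-precursor lines under these culture conditions, with no inflation from the ranking. He should report it with the spread between lines, treating each line as one biological unit.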